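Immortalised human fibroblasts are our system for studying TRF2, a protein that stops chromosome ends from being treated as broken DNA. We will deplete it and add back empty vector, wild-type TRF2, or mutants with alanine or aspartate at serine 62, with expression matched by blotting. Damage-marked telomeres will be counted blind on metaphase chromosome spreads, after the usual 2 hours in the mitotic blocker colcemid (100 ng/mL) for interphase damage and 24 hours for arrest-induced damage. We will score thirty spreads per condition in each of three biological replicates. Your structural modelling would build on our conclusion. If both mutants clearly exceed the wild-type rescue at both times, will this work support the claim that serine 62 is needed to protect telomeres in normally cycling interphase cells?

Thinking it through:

Matched expression makes unequal protein supply an unlikely explanation, and empty vector against wild-type rescue will show whether depletion and complementation worked. Thirty spreads in each of three replicates should also resolve a clear difference, provided we compare replicate means. Both substitutions might disturb the protein independently of phosphorylation, but the claim is only that serine 62 is needed, so that does not undermine it.

What matters more is when the damage appears. The two-hour sample is meant to show marks inherited from interphase, which assumes that telomeres acquire none while we collect the cells. Yet a cell reaching mitosis early in the treatment stays there for nearly two hours, whereas normal mitosis takes under one. Throughout that wait, Aurora B and other mitotic kinases remain active, telomere loops can open, and ATM can mark the exposed ends. With wild-type TRF2, this generally takes several hours to become substantial, which is why the short treatment usually serves.

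We cannot assume the same delay for the mutants. If serine 62 helps TRF2 withstand mitotic arrest, they could protect telomeres perfectly in interphase and then fail within the first hour of colcemid. They would exceed wild type at two hours and again at twenty-four, exactly as a true interphase defect would. The longer treatment cannot separate these explanations, and blind scoring cannot tell us when a mark formed. Our structural model could then end up explaining a failure in the wrong phase of the cell cycle.

As designed, the work would not establish the interphase claim, though it would show that serine 62 matters for protection in colcemid-treated cells. We can be confident of the ambiguity, even though rapid mitotic failure is only a possibility. Before modelling, we should count 53BP1 foci at telomeres in interphase nuclei from the same lines without colcemid, using a cell-cycle marker to score S and G2 cells, since G1 cells can inherit mitotic marks. An excess there would support the claim.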